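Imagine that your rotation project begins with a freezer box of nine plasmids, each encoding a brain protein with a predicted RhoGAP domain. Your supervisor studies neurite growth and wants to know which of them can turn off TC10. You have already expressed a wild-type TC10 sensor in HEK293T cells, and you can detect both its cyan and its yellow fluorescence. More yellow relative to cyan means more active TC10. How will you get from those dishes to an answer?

You are looking for a fall, so you have to start high. In attached HEK293T cells, this overexpressed sensor sits near its maximum. Trypsinize those cells to fill a cuvette, and it sinks to baseline with no added GAP at all. Now even your best candidate looks dead. Would handling the control identically help? No, because then both samples are on the floor. Don't assume that cold buffer will save you, either.

So your first step, and the one that matters most, is to grow the cells on a coated surface where you can measure them. Set up your candidates, the sensor by itself, active and inactive mutant sensors, and a blank with no sensor. Add p50RhoGAP, which should work, and Rap1GAP1, which should not.

Second, wait about 48 hours, rinse gently, and fix the cells where they lie. Start with 3.7% formaldehyde for 15 minutes, then wash in PBS. Keep some attached controls alive to verify that fixing preserves your range.

Third, read several spots per well from beneath, with the cells under PBS. Excite near 433 nanometers and scan from 450 to 600. If the plate glows too much, switch to widefield ratio imaging.

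Fourth, subtract the blank and divide the emission at 527 by that at 475. Call this R.

Fifth, ask where the sensor alone started. Work out (R − R_inactive)/(R_active − R_inactive), with the mutants prepared the same way. Near one, you have room. Near zero, or with a failed positive control, your negatives tell you nothing.

Finally, compare each candidate with sensor alone in at least three independent transfections, ideally as both whole protein and catalytic domain. A hit could still act indirectly.

What if you wanted GEFs? Then you would trypsinize on purpose and watch for a rise. We don't know whether lost adhesion or another action of trypsin causes the drop, or how widely it applies, so try both preparations with any new sensor or cell line.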